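At first glance, I'd have blamed slow recovery for a membrane tension signal that remains high after a probe leaves a cell nucleus. But with pyramidal tips it actually rises on withdrawal, probably because the cell is stressed afresh. With sharpened cylinders it stays level or dips.

My other reading was on shaken flask simulations. Leave a tiny corner where the rounded base joins the cone, and the liquid's crest comes out far too low. Smoothing the join removes most of the error. Both outcomes hinge on geometry that I would have dismissed.

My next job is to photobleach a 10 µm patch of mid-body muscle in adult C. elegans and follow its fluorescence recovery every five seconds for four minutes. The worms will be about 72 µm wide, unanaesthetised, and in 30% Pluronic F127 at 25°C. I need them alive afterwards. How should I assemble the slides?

I haven't defined how the specimen touches its surroundings, and small differences there can change force and movement enormously. My counterpart to the tip and the corner is the contact between worm and coverslip, though I need to adjust its tightness more than its shape. If the worm slides, unbleached muscle will enter my measuring region and make recovery look too fast.

Gel alone can allow about 120 µm per frame, and even 40 µm spacers leave around 24 µm, over twice my patch width. For 1–2 µm, adults need flattening to half their diameter or slightly less, which they tolerate well for such short sessions. I'll mix 30 µm beads into the cold solution and seat the coverslip on a single layer. Success varies between labs, so I'll track landmarks in several worms before bleaching, then register out the residual motion.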